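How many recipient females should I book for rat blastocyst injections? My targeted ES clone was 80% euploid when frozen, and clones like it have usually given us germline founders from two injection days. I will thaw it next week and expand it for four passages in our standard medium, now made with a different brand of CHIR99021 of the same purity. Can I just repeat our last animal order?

Qualify that brand before ordering animals. Changing CHIR99021 supplier can double aneuploidy or worse within about three passages while cells look healthy, and aneuploidy reduces germline transmission. How often this happens is unknown, so check yours.

Keep backup vials frozen. Split one thaw between the brands, changing nothing else, passage at least three times, and score about 55 G-banded metaphases each. Switch only if euploidy meets your injection threshold and the difference's 95% confidence interval excludes an unacceptable drop. Otherwise, use unexposed cells in the old brand. Karyotype again before injecting.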